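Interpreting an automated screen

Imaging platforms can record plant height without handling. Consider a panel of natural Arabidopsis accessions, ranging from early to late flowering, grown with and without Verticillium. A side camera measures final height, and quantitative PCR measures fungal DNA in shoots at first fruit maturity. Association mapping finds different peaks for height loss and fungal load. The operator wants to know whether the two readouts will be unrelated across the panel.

Different peaks do not establish independence, because both readouts may follow development time. Work out that route first.

For each accession, obtain days to maturity in mock plants (D), mean inoculated height divided by mean mock height (H), and fungal load (C). The correlation expected through development alone is the product r(H,D) × r(C,D).

Where slow plants lose more height but admit less fungus, both factors are negative and the product is positive. Moderate factors give roughly 0.3. The accessions that look best on camera then tend to contain more fungus.

Next, subtract the product from the observed r(H,C) and divide by √[(1 − r(H,D)²)(1 − r(C,D)²)]. This partial correlation measures the association remaining after timing is allowed for. Resample accessions for an interval, keeping close relatives together.

Support for the negative signs is limited and rests on fungal outgrowth on agar. Relationships with DNA may be weaker, so estimate both factors in the panel itself, separately for each run. Keep the fungal assay alongside the camera.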